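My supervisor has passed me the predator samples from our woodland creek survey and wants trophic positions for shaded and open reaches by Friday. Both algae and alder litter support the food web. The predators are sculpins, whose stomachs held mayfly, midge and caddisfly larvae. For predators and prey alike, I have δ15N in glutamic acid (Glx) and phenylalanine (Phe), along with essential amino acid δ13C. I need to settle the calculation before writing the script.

First I should decide whether one enrichment value can serve for the whole chain. It cannot when the consumer is a spider, because spiders appear to add about 1.9‰ to Glx−Phe instead of about 7.6‰. Their step then needs its own term, or they come out some 0.75 too low. My predators are fish eating insect larvae, so that step is absent. The standard equation is the right choice, and borrowing the spider term would inflate my answers by the same 0.75.

That leaves the ordinary workflow.

1. I will estimate the algal fraction of protein, f, for each fish from the carbon data. Living in water does not make a larva algal, so anything traced to alder litter goes on the terrestrial side. This deserves the most care, since shading may change f, and an error of 0.1 shifts trophic position (TP) by about 0.15.

2. I will set each animal's baseline to β_mix = 3.4f − 8.4(1 − f).

3. I will compute TP = 1 + (δ15N_Glx − δ15N_Phe − β_mix) / 7.64 for the sculpins.

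4. I will run the larvae through that same equation with their own f. I won't anchor the baseline by declaring them to be at level 2, since grazers can be omnivorous and microbes can lift detritivores toward 3.

5. I will carry through the uncertainty in f and both nitrogen measurements, with standard deviations of 0.6‰ for enrichment, 0.9‰ for the algal baseline and 1.6‰ for the plant baseline.

6. I will see whether the fish fall about one level above their prey, weighted by dietary share. If they don't, I will revisit f and ask whether the prey samples represent what they eat.

Then I can compare shaded and open reaches, using 7.64‰ for every step.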